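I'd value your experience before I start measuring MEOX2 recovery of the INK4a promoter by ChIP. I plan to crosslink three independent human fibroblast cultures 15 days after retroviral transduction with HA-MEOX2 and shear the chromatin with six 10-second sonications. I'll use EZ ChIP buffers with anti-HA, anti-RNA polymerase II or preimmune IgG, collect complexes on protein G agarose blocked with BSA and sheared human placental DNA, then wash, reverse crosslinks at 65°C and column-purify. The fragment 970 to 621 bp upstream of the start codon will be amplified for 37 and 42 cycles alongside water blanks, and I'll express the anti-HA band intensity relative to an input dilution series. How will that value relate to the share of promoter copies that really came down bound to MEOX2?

Let's follow a promoter copy into the PCR tube. It is fixed in a fibroblast, perhaps with MEOX2 attached, then sheared, caught by antibody and brought to the agarose. There it meets other copies of itself, because we blocked the beads with human placental DNA. Any of those that survive washing can elute with it, pass through the 65°C step and the column, and amplify with the same primers.

Would there be enough to matter? One microgram of human DNA holds roughly 300,000 copies of the locus, and blocking typically uses micrograms. If we start with a million cells and recover 0.1% of their promoters, we have about 2,000 real copies. Just 7 ng of amplifiable placental DNA would match that. Our input never touches the beads, so only the numerator gains. The water blanks stay clean, while IgG will probably show a band and polymerase II will look positive regardless. At 37 to 42 cycles, even a few copies can appear, and plateauing makes subtracting the IgG band unreliable.

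We might also worry that abundant HA-MEOX2 gets fixed to whatever chromatin it is passing. That could contribute, and a negative genomic region would gauge it. However, it concerns how specific the binding is, and those copies would at least have come down with MEOX2. The placental copies were never in our cells.

So our value will probably overstate the share recovered with MEOX2, possibly by a lot, and could be positive with no binding at all. Three cultures would simply share the error. Let's block with BSA plus salmon sperm DNA, or use DNA-free magnetic beads, and carry a no-chromatin bead sample through the whole procedure. Then we can measure percent input by qPCR, comparing against IgG, anti-HA in untagged cells and that negative region.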